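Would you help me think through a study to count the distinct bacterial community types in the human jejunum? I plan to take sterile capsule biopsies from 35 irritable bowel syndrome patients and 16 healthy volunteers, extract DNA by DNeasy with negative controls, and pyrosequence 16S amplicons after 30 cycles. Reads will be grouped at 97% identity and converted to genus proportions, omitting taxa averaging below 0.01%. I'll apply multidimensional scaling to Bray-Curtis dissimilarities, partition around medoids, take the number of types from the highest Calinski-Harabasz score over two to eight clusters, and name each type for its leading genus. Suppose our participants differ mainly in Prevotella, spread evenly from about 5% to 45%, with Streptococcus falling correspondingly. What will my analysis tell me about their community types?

I start by picturing the data. If Prevotella runs evenly from 5% to 45% while Streptococcus falls, Bray-Curtis dissimilarity mostly measures the difference in Prevotella, and the ordination puts the 51 people along one continuous band with no gaps.

My main concern is what the clustering does with that band. Partitioning around medoids returns as many groups as requested, and the Calinski-Harabasz score is undefined for one cluster, so the procedure cannot report that there are no distinct types. Simply halving an even gradient accounts for 75% of the variance along it. If that gradient carries roughly 70% of the total variance, I estimate a score of about 54 for two clusters and 40 for three, an apparently clear winner with no real boundary behind it. Only if the gradient carried more than about 90% would finer slices tend to win, and those would be equally arbitrary.

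I also wonder about reagent contamination, since jejunal biopsies contain few bacteria. However, both genera are expected residents, contamination would have to supply tens of percent of the reads to create this pattern, and the negative controls should expose anything that large. I don't think it changes the answer.

So I expect your analysis to report two types, one named for Prevotella and one for Streptococcus, divided near 25% Prevotella. They would be the two halves of a continuum, with people at 24% and 26% assigned to different types despite being almost identical. Before counting types, I would plot the Prevotella distribution and the ordination, and use a method that allows one group, such as the gap statistic, or compare your score with those from simulated gradients. For the data you describe, I would report a single Prevotella to Streptococcus gradient and compare patients with volunteers by their position along it.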